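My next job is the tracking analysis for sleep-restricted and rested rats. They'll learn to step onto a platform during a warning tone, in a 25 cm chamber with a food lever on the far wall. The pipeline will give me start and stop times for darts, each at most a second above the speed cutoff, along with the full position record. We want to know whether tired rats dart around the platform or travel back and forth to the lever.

The easy route is to look up the zones between each start and stop. But those times mark speed crossings, and a rat needn't begin or end its journey at either one. I'd be answering a question about travel with the locations of fast frames.

With darts like these, one extra second at both ends can take a big group difference in one-goal darts below detection and reveal different ones. Perhaps darts are pieces of longer trips, or perhaps the added time sweeps in separate movements. I don't have to settle that to proceed.

I need two label columns, each allowing platform, lever, both or neither. One uses start to stop. The other uses start minus 1 s to stop plus 1 s. I'll compute shares per rat and compare the sleep groups in each column. The second can't lose zones, so more "both" labels won't by itself demonstrate travel. For that I'll inspect the paths for a single continuous crossing.

The figure gets two panels, and its legend will say which findings differ between them.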